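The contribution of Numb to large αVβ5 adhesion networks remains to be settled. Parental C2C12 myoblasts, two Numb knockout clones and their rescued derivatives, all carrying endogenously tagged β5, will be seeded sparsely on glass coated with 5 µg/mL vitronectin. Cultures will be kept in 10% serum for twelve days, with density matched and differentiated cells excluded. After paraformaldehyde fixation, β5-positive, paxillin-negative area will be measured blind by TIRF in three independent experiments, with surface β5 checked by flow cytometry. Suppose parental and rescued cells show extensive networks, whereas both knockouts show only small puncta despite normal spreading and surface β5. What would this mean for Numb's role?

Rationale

Loss of networks in two knockout clones, with recovery on restoring Numb, would tie the phenotype to the protein. Clonal variation is considerable in C2C12 cells, but neither that nor an off-target edit should be corrected by rescue. Because β5 is tagged endogenously in every line, and parental cells build networks with it, the tag is also an unlikely explanation.

A shortage of receptor or a general adhesion defect could produce small puncta without any particular role in network organisation. Normal surface β5 argues against the first, and normal spreading against the second. Spreading also means that the ventral membrane should be comparably accessible to TIRF illumination. Restricting the measurement to paxillin-negative area separates the structures of interest from conventional focal adhesions.

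Cell state deserves attention because Numb influences Notch signalling and myogenesis, and twelve days allows myoblasts to become crowded and begin differentiating. Either change could alter adhesions and the clathrin lattices associated with them. However, density is matched and differentiated cells are excluded, so the comparison is between similar populations of myoblasts.

The long culture also means that the original vitronectin coat will be modified by serum proteins and secreted matrix. Serum itself supplies vitronectin, however, and extensive networks in parental and rescued cells would demonstrate that the conditions remain permissive. Any difference in matrix that followed Numb status would be a route by which Numb acts, leaving the requirement intact. Numb can bind β-integrin tails and clathrin adaptor machinery, so a direct linking role is plausible, although a fixed endpoint cannot establish that or separate assembly from maintenance.

The result would therefore support, with good confidence, the conclusion that Numb is required for C2C12 myoblasts to build or sustain large αVβ5 networks under these conditions. The remaining puncta would indicate that β5 can still reach the surface and cluster without it, placing the requirement at the level of extended structures. The design supports that reading without additional controls.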